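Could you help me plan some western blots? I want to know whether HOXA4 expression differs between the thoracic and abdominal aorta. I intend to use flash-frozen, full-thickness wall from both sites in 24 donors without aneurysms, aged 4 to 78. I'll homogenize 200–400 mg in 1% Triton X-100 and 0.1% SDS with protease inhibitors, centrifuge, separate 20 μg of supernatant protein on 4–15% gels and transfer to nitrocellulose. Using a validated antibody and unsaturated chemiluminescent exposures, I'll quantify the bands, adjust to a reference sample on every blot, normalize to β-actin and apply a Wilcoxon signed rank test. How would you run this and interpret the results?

A western blot of full-thickness wall averages over the cells that release protein into the lysate. Most collagen and elastin stay in the pellet, and β-actin scales the signal to cellular material, so your ratio approximates HOXA4 abundance in the wall's cells.

The thoracic aorta has more smooth muscle layers, which might seem to favor it. However, extra cells bring β-actin along with HOXA4, so density largely cancels. A large false difference would require substantially different proportions of HOXA4-rich and HOXA4-poor cells. Without aneurysms, smooth muscle is the main cell population at both sites, so composition should contribute only modestly, and I would proceed with your design.

Sample consistent anatomical positions, trim periaortic fat, pulverize the tissue frozen and homogenize all samples identically, with brief sonication to release nuclear protein. Run each donor's two samples in adjacent lanes, with the reference on every gel, and use a dilution series to keep both proteins in their linear ranges.

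Calculate each donor's thoracic-to-abdominal ratio of normalized HOXA4, and apply a two-sided Wilcoxon signed rank test to the 24 log ratios. Pairing controls for baseline differences between donors, including age. Plot the pairs and report the median fold difference with its confidence interval.

A consistent, significant shift means that HOXA4 protein abundance differs between the two regions of the wall. If the test is not significant, the interval shows how large a difference remains plausible.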